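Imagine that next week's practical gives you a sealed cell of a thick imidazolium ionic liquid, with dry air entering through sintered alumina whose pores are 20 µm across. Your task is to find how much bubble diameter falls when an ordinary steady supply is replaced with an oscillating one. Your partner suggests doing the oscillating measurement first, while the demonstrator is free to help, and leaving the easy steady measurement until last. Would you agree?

You should say no, because in this apparatus steady flow can make bubbles about a third smaller after oscillation than before. Think about the arithmetic. Call the original steady diameter one, and suppose oscillation halves it. If your late steady reading is two thirds, the gap you measure is one sixth, when it should have been one half. You have lost most of your answer.

Why does the steady size fall? Perhaps backward pulses wet and narrow the pores. Perhaps the pores wet with time anyway, or small bubbles hang around. We don't know, and we have no established recovery time either, so a coffee break guarantees nothing.

Begin with a clean, dry diffuser and steady air. Wait for a stable size and take all your baseline pictures. Only then oscillate, matching the outlet flow, and express the decrease as a fraction of that baseline. When you return to steady air, note the elapsed time and call it a third condition. If you want another go, drain, clean and dry the system fully, and get your starting size back first.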